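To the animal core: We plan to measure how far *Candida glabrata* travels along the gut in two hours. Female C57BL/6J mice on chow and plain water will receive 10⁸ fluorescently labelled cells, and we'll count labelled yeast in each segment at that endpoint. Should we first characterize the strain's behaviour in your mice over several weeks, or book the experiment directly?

Reply: Resident fungi might seem a source of false counts, but they won't carry your label.

Putting an organism into an intact community does raise the question of whether it will stay. Untreated mice can carry this yeast at low levels for three weeks, yet it can also disappear within 2–6 days, for unknown reasons. Anyone relying on carriage should check it locally with a plain-water pilot.

That uncertainty can only spoil a measurement that needs the yeast to remain for days, however. Yours ends at two hours, and the passing inoculum is exactly what you want to see. Our mice might well clear it by the following week, but that couldn't change where it was on the first morning.

Please book directly. Keep the plain water, stagger the gavages so that each mouse is sampled at two hours, and count the segments as planned.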